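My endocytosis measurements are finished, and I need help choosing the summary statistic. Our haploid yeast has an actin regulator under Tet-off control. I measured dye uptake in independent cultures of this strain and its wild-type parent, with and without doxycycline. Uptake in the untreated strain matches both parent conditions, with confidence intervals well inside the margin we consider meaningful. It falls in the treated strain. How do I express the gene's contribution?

Use the ordinary treated-to-untreated ratio. That ratio understates a gene's role when swapping the promoter has already damaged the phenotype, which growth and mRNA checks can miss and a native-promoter add-back helps diagnose. Your untreated strain closely matches wild type in uptake itself, so it is a sound reference for this assay.

Subtract background, divide treated by untreated uptake for each culture, and report the average ratio with its confidence interval. Plot the parent alongside it. Describe the result as the effect of repression, since a true null could be more severe.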